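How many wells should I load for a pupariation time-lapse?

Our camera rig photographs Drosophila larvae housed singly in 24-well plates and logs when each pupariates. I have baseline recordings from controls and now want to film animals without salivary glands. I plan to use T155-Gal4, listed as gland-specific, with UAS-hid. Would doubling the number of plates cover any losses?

Extra plates are unlikely to help. Expect no larvae to survive hid driven by T155, AB1, C147 or 34B, most likely because expression extends to vital organs. Switch to a GawB-derived hsp70-Gal4 line and never heat-shock it. Its constitutive salivary gland activity is enough for ablation, and pupariation remains possible. Give every well freshly mixed yeast paste and prevent it from drying. Measure the temperature inside the illuminated wells, aiming for 25°C and staying under 30°C, because heat can activate this driver throughout the larva. Verify missing glands and survival on one plate first.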